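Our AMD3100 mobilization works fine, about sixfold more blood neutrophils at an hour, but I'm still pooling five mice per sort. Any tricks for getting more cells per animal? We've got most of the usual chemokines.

Try adding CXCL1, since CXCR2 stimulation boosts release up to about twofold beyond CXCR4 blockade alone. Stagger the injections, because giving them together can rapidly kill mice. Gain and tolerance vary between labs, so check both.

1. Keep AMD3100 at 5 mg/kg subcutaneously, give 0.5 to 1 µg CXCL1 intravenously at 45 minutes, and harvest 15 minutes later. Pilot two or three mice under your approval, watching for lethargy or labored breathing, and check CD62L and CD11b for activation.

2. If activation matters, try G-CSF instead, 100 µg/kg subcutaneously two hours before AMD3100, though it still alters transcription.

3. Collect by terminal cardiac puncture into EDTA, aiming for 0.8 to 1 ml from large donors.

4. Lyse once, enrich by negative selection, and sort into serum-coated tubes. Count before and after, because processing can lose half your cells.

If they needn't come from blood, one mouse's leg bones yield several million.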